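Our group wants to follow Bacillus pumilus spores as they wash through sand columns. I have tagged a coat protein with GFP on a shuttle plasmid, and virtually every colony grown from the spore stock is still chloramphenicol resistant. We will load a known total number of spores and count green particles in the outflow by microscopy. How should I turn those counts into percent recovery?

First establish how many input spores are green. Plasmid fusions can leave a substantial share dark despite near-perfect resistance, and you would mistake those for spores trapped in sand. Identify several hundred stock spores in brightfield and determine the fraction, p, that outshine untagged controls. Recovery is then 100 × green spores recovered / (p × total loaded). Preferably, use a single-copy chromosomal fusion, which tends to be fainter but labels over roughly 90%. That figure comes from another species' exosporium, so measure p for each stock and confirm that the signal remains detectable.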